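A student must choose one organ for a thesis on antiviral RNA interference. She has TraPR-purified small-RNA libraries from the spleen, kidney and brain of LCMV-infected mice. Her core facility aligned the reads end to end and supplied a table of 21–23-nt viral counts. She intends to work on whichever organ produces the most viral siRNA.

**1. Why might the table point to the wrong organ?**

It can include fragments of viral 5′ ends, which appear to form largely without Dicer and are retained by TraPR. Although they centre on 20 nt, longer forms enter the counted range. Their signature is a non-templated 5′ G, which end-to-end alignment conceals by rejecting the read or scoring a mismatch.

**2. How should she recount?**

She should realign locally, accepting up to three soft-clipped bases and including them in length. She then flags reads starting with the extra G at any segment terminus. All other terminal reads remain, because likely Dicer products are concentrated there. Each organ's score is 1,000,000 × unflagged 21–23-nt viral reads ÷ host miRNA reads.

**3. When can she trust the ranking?**

The size of the inflation is unknown, and flagging may catch true siRNAs, so she should see whether restoring flagged 21–23-nt reads changes the order. Her chosen organ should also peak near 22 nt on both strands. Otherwise, she has ranked only candidate siRNA-sized reads.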